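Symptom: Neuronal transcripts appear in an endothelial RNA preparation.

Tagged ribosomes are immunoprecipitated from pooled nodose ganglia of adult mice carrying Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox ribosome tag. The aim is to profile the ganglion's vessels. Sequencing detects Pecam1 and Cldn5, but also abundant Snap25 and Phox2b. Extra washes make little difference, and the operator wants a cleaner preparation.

Likely cause: The neurons themselves carry the tag, so washing cannot remove their RNA. This driver recombines in almost every nodose and lumbar dorsal root ganglion neuron, while sparing sympathetic stellate neurons. A short embryonic burst of promoter activity probably accounts for this, since excision lasts for life.

Check: Section nodose and dorsal root ganglia from several untreated adults, keeping stellate ganglia as a separate comparison. Stain for the tag, NeuN and CD31, then score the percentage of neurons tagged. Vessels should be positive, and tag-negative littermates define background. Do this even if the explanation seems convincing, because the supporting evidence is narrow and alleles may differ.

Remedy: If neurons are tagged, treat the existing profiles as mixed. Prepare new samples with the same allele and Tie2-Cre (JAX 008863), confirming endothelial tagging. That driver spares dorsal root ganglion neurons but includes blood lineages, and you should inspect its nodose ganglia before sequencing. Adult induction of Cdh5-CreERT2 is another option that needs the same verification.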